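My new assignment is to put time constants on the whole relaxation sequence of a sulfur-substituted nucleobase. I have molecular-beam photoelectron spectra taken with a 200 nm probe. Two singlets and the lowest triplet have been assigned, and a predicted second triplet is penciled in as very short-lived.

That triplet could instead be slow and invisible. Losing the excited electron leaves its hole behind, possibly in a cation state beyond our reach. I will calculate every state's configuration, watching for triplets that no low singlet resembles, and find the cation state sharing each hole. Then I will compare each ionization gap, at the excited state's geometry, with our 6.2 eV photon. Wherever the gap approaches or exceeds it, I need extreme-ultraviolet probing or transient absorption with the same pump before calling anything short-lived. Denser scans cannot open a closed channel.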